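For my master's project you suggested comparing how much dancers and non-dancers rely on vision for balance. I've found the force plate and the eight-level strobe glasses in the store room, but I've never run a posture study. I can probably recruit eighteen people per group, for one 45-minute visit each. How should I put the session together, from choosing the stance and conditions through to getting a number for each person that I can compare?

I'd use one stance and three visual conditions: glasses on but clear, strobing at a middle level such as 4, and eyes closed. Have people stand barefoot, feet together and hands on hips, on a foam pad, which makes vision matter while letting nearly everyone finish. Tandem stance on the bare plate works if you have no foam. Single-leg stance is closer to dance, but you would lose many eyes-closed trials.

Allow ten minutes for consent, height, weight and training history, excluding anyone with epilepsy, flicker-triggered migraine, vestibular problems or a recent concussion or leg injury. Spend five minutes on setup and one practice per condition. Then record three blocks, each containing one 30-second trial of every condition, with order counterbalanced and 45 to 60 seconds of rest between trials. That takes about twenty minutes, leaving time for repeats.

Zero the plate with the foam on, mark the foot position, and put an eye-level target two meters away. Keep the lighting and instruction identical, start recording five seconds after they settle, and stand close enough to catch them. If someone steps or opens their eyes, log it and allow one repeat.

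Sample at 100 Hz and low-pass filter the center of pressure at 10 Hz. Divide path length by duration to get mean velocity, then average each condition's three trials. Each person's score is the natural log of strobe velocity divided by clear velocity, so zero means no change and 0.41 means 50% more sway. Do the same for eyes closed, choosing your primary score beforehand. I'd pick eyes closed, as it is better established.

Compare groups with Welch's t-test and a confidence interval, and report raw velocities too, since a steadier baseline can inflate a dancer's ratio. Eighteen per group reliably detects only a large difference, about one standard deviation. Before recruiting, take three friends through everything, including the analysis, to check that the strobe clearly increases sway.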